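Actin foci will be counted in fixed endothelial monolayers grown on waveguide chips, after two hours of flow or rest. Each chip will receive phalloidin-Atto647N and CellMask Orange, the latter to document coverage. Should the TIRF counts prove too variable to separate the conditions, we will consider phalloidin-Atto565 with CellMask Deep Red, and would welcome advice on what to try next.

Both your method and your fallback keep two stains together. Where unwanted signal arises from a combination, changing colours can leave it intact, and surface imaging is especially sensitive to deposits. Here they would raise the counts and could conceal a response to flow.

On tissue sections, phalloidin and CellMask together leave dense spots on the waveguide with either conjugate, while phalloidin alone leaves none. The cause is unknown, and monolayers may differ. Your next experiment should therefore omit CellMask and compare the result with the combination at unchanged settings. If the spots go, count only on phalloidin-only chips. If they stay, seek another cause. Document coverage on sister chips, first bleaching through the waveguide until the background from chip-bound CellMask is steady.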